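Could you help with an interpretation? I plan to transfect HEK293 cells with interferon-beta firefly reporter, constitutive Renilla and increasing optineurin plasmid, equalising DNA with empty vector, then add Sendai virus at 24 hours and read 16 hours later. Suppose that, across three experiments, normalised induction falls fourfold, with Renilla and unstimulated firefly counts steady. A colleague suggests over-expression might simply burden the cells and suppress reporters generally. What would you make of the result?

The colleague's suggestion makes a testable prediction. If optineurin burdened transcription, translation or viability enough to explain a fourfold fall, Renilla and unstimulated firefly counts should also drop appreciably. Both stay steady, and equalising DNA removes differences in total plasmid load. Renilla made before infection could mask some late toxicity, but optineurin has already been accumulating for a day by then, and both reporters have another 16 hours to register any harm. A burden this large that spares both is unlikely.

Normalisation could also mislead if optineurin raised Renilla or basal firefly activity, shrinking the calculated induction without changing the stimulated signal. Since neither changes, the decrease must lie in virus-induced firefly output itself.

The result therefore supports the conclusion that over-expressed optineurin inhibits Sendai-induced activation of the interferon-beta promoter in HEK293 cells, by about fourfold, and general reporter suppression does not explain it. It does not identify the affected step between viral RNA production and promoter activation, or establish that endogenous optineurin normally acts as a brake. Knockdown or knockout, with measurement of endogenous interferon-beta mRNA, would address that physiological role.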